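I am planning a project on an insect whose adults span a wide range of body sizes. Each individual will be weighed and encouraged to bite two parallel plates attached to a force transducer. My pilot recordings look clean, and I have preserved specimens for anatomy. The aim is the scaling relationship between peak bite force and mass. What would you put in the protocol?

Build it around finding the best opening angle for each size. Fixed plates make small insects open wider, which looks like a disadvantage. Yet the force lost depends on how far an animal is from its own optimum, and that optimum may move with size. If small individuals peak at wider angles, correcting everybody with one curve can take you further from the true exponent.

**Recording.** Use several plate separations in each size class. Film from two directions to recover joint axis, contact point and opening angle θ. Try to test at least eight animals within roughly 25% of each anatomical specimen's mass.

**Geometry.** Calculate tip force as (reading/cos α) × (contact out-lever/tip out-lever), where α is the angle between bite direction and sensor axis. Measure both levers perpendicular to the joint axis, and allow for variation in the sensor's own leverage. These adjustments can move the slope as much as the angle correction does.

**Anatomy.** For every class, obtain muscle volume V and out-lever Lo. Rotate the jaw geometrically from its preserved position to derive fibre length L(θ), pennation φ(θ) and effective in-lever Li(θ). Then use

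F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] (V/Lopt) cos φ(θ) Li(θ)/Lo.

Peak stress σ and curve shape β should come from your insect or a close relative.

**Optima.** Run a separate nonlinear least-squares fit in each class for the angle at which fibres reach their optimal length, Lopt. Regress the answers on mass. Adopt one angle only when the results support it.

**Scaling.** Normalise each class's curve to a maximum of one, and divide every tip force by the value at its recorded angle. Fit log corrected force against log mass.

**Checks.** Look for tighter scatter, residuals unrelated to angle, and a trend in optimum that holds when poorly sampled classes are removed. Support for a shift rests on a single species and assumes full activation, negligible passive forces, and unchanging σ and β, so establish its direction yourself.

If your insects will bite repeatedly across enough gapes to reveal each individual's peak, use those peaks and skip the angle model.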